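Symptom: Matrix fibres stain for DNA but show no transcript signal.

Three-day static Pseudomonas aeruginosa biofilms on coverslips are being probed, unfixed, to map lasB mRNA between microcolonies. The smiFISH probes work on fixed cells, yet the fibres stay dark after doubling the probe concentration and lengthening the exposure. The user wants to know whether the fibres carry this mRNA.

RNA complexed with extracellular DNA is largely inaccessible, however much probe you add. Expose it by partial digestion before hybridising. Treat separate coverslips with RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL in buffer containing magnesium and calcium (37°C, 30 minutes), then rinse. Keep the weakest treatment that yields distinct labelling without breaking the fibres, typically 0.05–0.1 mg/mL. Overdigestion removes both fibres and signal. Verify specificity with equally digested knockout and scrambled-probe controls. These doses rest on limited evidence, so retitrate whenever the enzyme batch or sample type changes.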